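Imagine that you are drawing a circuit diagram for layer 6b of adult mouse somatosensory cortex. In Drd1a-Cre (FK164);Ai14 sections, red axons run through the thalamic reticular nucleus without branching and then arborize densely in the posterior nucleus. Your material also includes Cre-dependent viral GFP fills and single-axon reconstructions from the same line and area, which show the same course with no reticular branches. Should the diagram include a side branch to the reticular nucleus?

The answer follows from what has to happen for a branch to appear in an image.

1. A branch is recorded when it exists, contains label, and is picked up by the imaging. A visible arbor, such as the one in the posterior nucleus, meets all three conditions and can be described directly.

2. A region without visible branches tells you that at least one condition is unmet. The reporter image alone does not say which.

3. Meeting the conditions in one pathway does not establish that they would be met in another. This cross, for instance, has abundant subcortical labeling and a blank corpus callosum, although Cre-dependent viral GFP labels callosal fibers. The dense posterior nucleus arbor therefore cannot be your reason for omitting a reticular branch.

4. It follows that trouble arises when an absence rests on the reporter alone. Such a claim calls for labeling the same population virally and looking within the proposed target.

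5. Now consider what this claim rests on. You already hold viral fills from the same line and cortical area. They show the parent axons inside the reticular nucleus, so the relevant fibers are labeled at the relevant place, and they show no side branches there.

6. The reconstructions follow individual fibers through that nucleus and give the same answer. The evidence that step 4 calls for is thus already in hand.

7. Finally, a projection seen only with virus raises the question of which cells produced it. There is no such projection in this diagram, because the reporter and the virus agree on both the arbor and the unbranched passage.

The ordinary reading of your sections stands, and no further experiment is needed. Draw the axon passing through the reticular nucleus without a side branch, end it in the posterior nucleus, and name the three kinds of tracing in the legend.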